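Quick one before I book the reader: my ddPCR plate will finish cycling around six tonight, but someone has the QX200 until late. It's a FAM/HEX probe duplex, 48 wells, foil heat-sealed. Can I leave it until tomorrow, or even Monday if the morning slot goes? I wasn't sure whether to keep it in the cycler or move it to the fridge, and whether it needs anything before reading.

Yes, tomorrow is fine. Droplets are stable once cycled, and holding a probe plate overnight at 4 °C is routine. Monday will very probably work too, though a few days goes beyond the usual recommendation and you may lose some droplets, so take the morning slot if the samples are irreplaceable.

Let the program finish, including the 98 °C step, and give it at least 30 minutes on the 4 °C hold. It can stay there overnight if you're leaving before six. For anything longer, move it to the fridge, still sealed, upright and wrapped in foil to keep light off. Keep it away from the back wall, because freezing ruins the droplets.

Before reading, give it about 10 to 15 minutes to reach room temperature, wipe off any condensation and check that the seal is intact. Don't vortex or spin it, and leave the heat seal on, since the reader pierces it. Check the reader's oil and waste levels while you wait.

Afterwards, look for at least 10,000 accepted droplets per well and your usual cluster separation in both channels. If you have those, use the data as normal.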